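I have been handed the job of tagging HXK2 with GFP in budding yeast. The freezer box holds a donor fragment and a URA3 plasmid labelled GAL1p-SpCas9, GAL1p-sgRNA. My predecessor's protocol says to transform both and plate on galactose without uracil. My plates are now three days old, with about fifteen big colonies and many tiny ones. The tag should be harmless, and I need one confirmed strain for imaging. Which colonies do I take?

My instinct is to take the big ones, since edited cells escape cutting. But that label lists GAL1 twice, and the map agrees. The two copies can recombine, probably dropping part of the editing machinery while keeping URA3. Those cells would grow freely, while cells with intact plasmids are held back by Cas9 expression and break repair. Picking big colonies would therefore enrich for untagged cells, however harmless the tag is.

So I want the small ones. I will leave the plates at 30°C until day four or five, take twelve small, isolated colonies, and note their sizes before restreaking. I haven't tested this vector, so I will also genotype four big ones to see how much size matters here.

Smallness proves nothing by itself. I will run PCR with primers outside the donor arms and sequence only clean products of the tagged length. Then I will remove the plasmid and grow the strain beside its parent. If it still lags, I should suspect a petite mutation or the tag itself.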